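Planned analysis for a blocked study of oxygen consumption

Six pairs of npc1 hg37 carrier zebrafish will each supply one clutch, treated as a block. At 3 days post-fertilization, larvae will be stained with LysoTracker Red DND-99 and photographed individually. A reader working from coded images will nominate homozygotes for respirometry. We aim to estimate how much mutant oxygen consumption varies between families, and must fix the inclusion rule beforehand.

Photographs will follow a 2-hour washout, because freshly stained mutants are too similar to siblings for dependable classification. After washout, olfactory placodes stay bright in mutants and not in siblings, so selection raises the mutant share from about a quarter to nearly all.

Each clutch will receive dye at 1:1000 for 1 hour in darkness, three rinses, and then dye-free egg water. Start times will be staggered to give every block the same wait. A larva will enter respirometry only if its placodes are strongly red in the 2-hour photograph.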